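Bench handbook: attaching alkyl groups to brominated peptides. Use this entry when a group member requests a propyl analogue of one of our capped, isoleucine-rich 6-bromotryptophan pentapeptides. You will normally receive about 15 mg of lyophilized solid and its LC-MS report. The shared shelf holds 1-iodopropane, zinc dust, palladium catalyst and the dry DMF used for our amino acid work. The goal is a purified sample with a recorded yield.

1. Check dissolution in anhydrous 3:2 DMF/DMSO at working concentration. In DMF alone, greasy peptides can remain undissolved, stall and debrominate despite heat or extra reagents.
2. Keep DMF the larger share, because neat DMSO works but usually less well. Test 3:1 too when material permits, as these ratios have little testing behind them.
3. Remove the zinc's oxide with 2% aqueous HCl for four minutes. Rinse with water, ethanol, acetone and dry ether, then vacuum-dry for an hour at 100 °C. Store under argon and redry for 30 minutes, since moisture destroys organozinc reagents.
4. Bubble argon through the peptide solution for 30 minutes to exclude oxygen.
5. To 4.4 equivalents of zinc and 10 mol% Pd(amphos)2Cl2 under argon, add solvent, four equivalents of iodide, then peptide. Purge five minutes, seal and stir vigorously for 24–48 hours at 40 °C.
6. Measure product, bromide and debrominated peptide (minus 78 Da) individually at 220 nm, because conversion hides bromine loss. Look for 80–90% product.
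7. Cool, centrifuge and purify by reversed-phase HPLC. Run NMR to catch impurities that LC-MS misses.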